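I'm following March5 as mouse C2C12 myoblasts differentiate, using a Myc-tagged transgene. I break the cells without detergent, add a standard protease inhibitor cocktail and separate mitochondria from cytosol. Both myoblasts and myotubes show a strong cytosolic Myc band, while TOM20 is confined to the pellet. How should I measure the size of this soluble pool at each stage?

First check that the pool exists in living cells. Tagged March5 can leave mitochondria during fractionation while TOM20 stays, perhaps because p97/VCP keeps extracting it. At each stage, homogenize matched samples on ice in buffer containing either 10 µM NMS-873, a p97 inhibitor, or vehicle. Remove nuclei, spin at 3,000 × g and then 100,000 × g, and divide the final supernatant signal by the total of all three fractions. A decrease with inhibitor suggests release after lysis. The drug's independent effect remains unproven, so image intact cells before calling anything cytosolic.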